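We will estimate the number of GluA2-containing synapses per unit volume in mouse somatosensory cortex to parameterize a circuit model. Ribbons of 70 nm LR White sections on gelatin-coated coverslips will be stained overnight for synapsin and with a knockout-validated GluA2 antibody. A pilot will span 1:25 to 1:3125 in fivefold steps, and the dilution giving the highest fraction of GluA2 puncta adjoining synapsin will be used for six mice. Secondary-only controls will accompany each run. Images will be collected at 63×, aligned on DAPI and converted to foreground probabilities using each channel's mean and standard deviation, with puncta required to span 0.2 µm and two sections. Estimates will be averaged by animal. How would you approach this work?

Our model needs an absolute count, so missed synapses matter as much as false ones. The pilot selects the dilution with the highest fraction of GluA2 puncta beside synapsin, which measures only how trustworthy the detected puncta are. As we dilute, background may disappear while the richest synapses remain visible. That fraction could therefore peak when many real synapses have dropped out.

Such a criterion is more forgiving for an abundant target like synapsin, which offers many epitopes in every section. GluA2 lies in a thin postsynaptic patch, with roughly a handful to tens of receptors at many synapses, and antibodies mainly reach epitopes at the resin surface. Weak synapses have little signal to spare. Scaling by each channel's mean and standard deviation cannot recover absent label, and it can make a sparse stain look convincing.

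The size rule makes a similar assumption. A vesicle cloud readily spans two 70 nm sections, but a small receptor patch lying parallel to the cut may occupy only one. Even a patch crossing two may be labelled in just one. The 0.2 µm width worries me less, because optical blur already spreads puncta to roughly that size.

Other concerns are reasonably covered. Knockout validation supports specificity, secondary-only controls reveal secondary background, and synapsin adjacency helps exclude intracellular receptor. DAPI provides sensible alignment landmarks. None of these, however, tells us how many synapses we missed.

I am fairly confident that the plan risks an undercount, though its size is uncertain, so we should make two changes. First, we should choose the dilution where synapsin-paired GluA2 puncta per unit volume reach a plateau, after subtracting chance pairings estimated by shifting one channel. Second, we should accept single-section GluA2 puncta under that same correction, keeping the two-section rule for synapsin. The resulting density should enter the model as a probable lower bound.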